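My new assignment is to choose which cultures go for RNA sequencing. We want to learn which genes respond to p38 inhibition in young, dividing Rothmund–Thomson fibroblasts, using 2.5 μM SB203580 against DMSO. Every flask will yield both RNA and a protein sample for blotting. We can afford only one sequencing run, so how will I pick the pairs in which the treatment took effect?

If I select on phospho-HSP27, I'll throw away good RNA. These cells keep that signal at this dose, even as activated MK2 disappears. Adding more inhibitor would risk mixing other kinases' effects into our gene list.

I'll probe total MK2 instead, requiring a DMSO doublet whose upper band increases with anisomycin and is lost with phosphatase. Its absence after treatment shows drug action, though I can't call p38 fully silenced or assume that unresponsive genes are independent of it. I'll submit the pairs whose treated sample keeps only the lower band.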